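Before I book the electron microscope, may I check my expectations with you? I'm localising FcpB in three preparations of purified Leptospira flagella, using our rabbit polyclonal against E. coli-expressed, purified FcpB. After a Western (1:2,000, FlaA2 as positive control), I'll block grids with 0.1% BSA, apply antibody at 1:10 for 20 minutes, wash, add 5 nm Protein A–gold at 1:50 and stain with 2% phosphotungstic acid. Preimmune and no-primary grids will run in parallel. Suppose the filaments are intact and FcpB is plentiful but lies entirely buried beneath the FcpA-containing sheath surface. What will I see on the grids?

Labelling on a grid reports only what an antibody can reach. IgG is roughly 10–15 nm across and won't penetrate a packed protein sheath, and your blocking and washing shouldn't open it. The stain comes afterwards, so it can't expose anything for labelling. A Western takes the filament apart, so that should give a strong FcpB band alongside your FlaA2 control.

Antibody at 1:10 may leave some stray gold, but the preimmune grids will show that background. I'd therefore expect well-contrasted filaments with essentially no gold along them in all three preparations, looking much like both controls. An occasional particle might mark an exposed end, but the intact lengths will stay bare despite their abundant FcpB.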